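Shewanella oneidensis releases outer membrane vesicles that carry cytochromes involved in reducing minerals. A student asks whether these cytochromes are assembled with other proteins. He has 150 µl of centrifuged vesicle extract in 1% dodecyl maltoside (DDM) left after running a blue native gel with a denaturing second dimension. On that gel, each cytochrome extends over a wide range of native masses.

A quick reading would report assemblies of many sizes, or no specific partners, when the sample may simply have run poorly.

**1. Why might centrifuged material still mislead him?**

Solubilised lipid remains in the supernatant and is suspected of smearing native gels. Smears obscure the vertical alignment that identifies partners. Further spinning or desalting is unlikely to help.

**2. What should he do with the remaining extract?**

He should save 30 µl and mix the other 120 µl with 1.08 ml of cold native sample buffer containing 0.5% DDM. He should then bring it back to 120 µl on a 100 kDa regenerated cellulose ultrafilter, starting at about 3,000 × g. Smaller pores would trap the roughly 70 kDa detergent micelles. Dye is added only at loading.

**3. How will he know whether it helped?**

He should remeasure the protein and run matched amounts of saved and washed extract, looking for compact, stacked spots without new subcomplexes. He should also test the filtrate for cytochromes. These checks matter because the limited evidence comes from a different bacterial group.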